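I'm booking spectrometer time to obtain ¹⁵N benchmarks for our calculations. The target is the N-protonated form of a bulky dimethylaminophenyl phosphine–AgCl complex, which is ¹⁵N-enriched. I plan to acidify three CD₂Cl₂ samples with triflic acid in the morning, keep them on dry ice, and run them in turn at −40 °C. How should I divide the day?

Nitrogen sensitivity won't limit you, given the enrichment.

Your timetable does assume that cold storage preserves what you meant to make. If a reagent lets a labile complex shed an insoluble piece, cooling may not prevent the loss, and replicates merely repeat it.

Triflic acid converts this kind of complex to phosphonium salt even near −70 °C, probably because AgCl precipitates. All three slots would go to a silver-free compound.

Plan the day around HCl, which apparently holds the metal in an ammonium/P–AgCl₂⁻ zwitterion. Just before each slot, add one equivalent of the 4 M dioxane solution (0.25 µL per µmol) in a dry ice bath. Reserve the first hour for checking one sample at −70, −60 and −50 °C, since its Ag–P doublet may resolve only on warming. Drop the −40 °C setting, because decomposition starts above −50 °C. Once you have a proton-decoupled ³¹P doublet, share the remaining time among cold HSQC runs, and compute your benchmark for the dichloride.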